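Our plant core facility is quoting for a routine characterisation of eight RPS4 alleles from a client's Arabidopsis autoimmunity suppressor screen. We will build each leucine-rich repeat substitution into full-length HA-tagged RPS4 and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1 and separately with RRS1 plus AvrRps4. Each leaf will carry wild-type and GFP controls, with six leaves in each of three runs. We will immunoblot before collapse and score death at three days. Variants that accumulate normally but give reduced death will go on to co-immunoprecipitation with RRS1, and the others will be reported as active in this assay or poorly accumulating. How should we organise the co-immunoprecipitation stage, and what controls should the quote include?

The co-immunoprecipitation can be routine, but your selection step risks excluding the very variants it should catch. Overexpressed RPS4 can kill tobacco tissue by itself, and RRS1 normally restrains that activity. A substitution that disrupts association with RRS1 could therefore still give full death in both pairings. You would report it as active and never test its binding. Wild-type and GFP patches cannot distinguish this from proper activation of the pair, and neither can more leaves. How much it matters depends on your expression level, but it is plausible enough to control for.

The telling comparison is each variant with ordinary RRS1 and no effector. A properly regulated variant should stay quiet there and kill when AvrRps4 is added, whereas one that escapes RRS1 should kill either way.

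Other concerns are better covered. Blotting before collapse separates instability from loss of function without confusing it with degradation in dying tissue, and controls on every leaf handle leaf variation. Retained binding would not contradict reduced death, since the proteins also associate through their TIR domains, so it should be reported as association without implying a functional complex.

I would add that effector-free pairing to the death assay for wild type and all eight variants, balancing the inoculum with GFP, and advance any accumulating variant that kills there along with those showing reduced death. For the co-immunoprecipitation, quote three independent runs of RPS4-HA with functional FLAG-tagged RRS1, without effector, harvested before any collapse. Pull down RRS1 and blot inputs and eluates for both tags, comparing recovered RPS4 with its input and the captured bait. Include wild-type RPS4 in every run and pair each variant with an unrelated FLAG-tagged bait, so that a sticky, misfolded protein is not scored as a binder. Price this stage per variant, up to all eight.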